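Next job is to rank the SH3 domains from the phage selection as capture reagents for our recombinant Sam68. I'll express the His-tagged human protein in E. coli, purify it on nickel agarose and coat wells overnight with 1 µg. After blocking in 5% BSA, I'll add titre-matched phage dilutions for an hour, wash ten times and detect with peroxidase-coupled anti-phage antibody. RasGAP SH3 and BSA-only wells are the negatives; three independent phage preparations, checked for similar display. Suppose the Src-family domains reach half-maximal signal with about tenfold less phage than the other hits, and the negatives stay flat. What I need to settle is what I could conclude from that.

If I imagine this ranking letting me down despite flat negatives, I first wonder about the antigen. Sam68 from E. coli lacks the arginine methylation and tyrosine phosphorylation it can acquire in human cells, and modifications near its proline-rich motifs can alter SH3 binding. None of these controls would reveal that. But the intended target is this same recombinant protein, so the assay contains the right form. The concern would only matter if the job changed to capturing Sam68 from human cells.

Next I wonder whether the phage exaggerate the difference. Particles carrying several domains can grip a densely coated well through more than one contact, and ten washes favour slow release. For display alone to create the ranking, the Src-family phage would need a substantial, consistent advantage in active domains per particle. With matched titres and similar display across three preparations, that seems unlikely. Avidity could still stretch or compress a real difference, so I would not translate tenfold less phage into a tenfold lower dissociation constant.

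Finally, I ask whether adsorption to plastic could selectively hide the sites preferred by the other hits. SH3 domains recognise short motifs in Sam68's flexible tails, so they depend little on an intact fold, and randomly adsorbed molecules should present a mixture of those sites. Coating could shuffle close neighbours, but I see no particular reason for it to manufacture a tenfold gap across a family.

I would conclude that the Src-family domains are the strongest binders of this recombinant Sam68 among the hits tested, with about a tenfold advantage in apparent binding in this assay. The flat negatives argue against general phage stickiness or binding to the blocker. I would take those domains forward as the leading capture reagents and measure their capacity in the final format, without claiming absolute affinities or the same ranking for cellular Sam68.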